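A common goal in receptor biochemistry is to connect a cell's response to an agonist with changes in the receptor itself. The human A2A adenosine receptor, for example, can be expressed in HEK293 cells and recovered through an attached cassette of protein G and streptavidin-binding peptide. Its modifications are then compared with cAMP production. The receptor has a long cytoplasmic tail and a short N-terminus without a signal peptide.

Most people would first tag the roomy tail and confirm antagonist binding. Yet this cassette at the A2A C-terminus leaves antagonist affinity intact while weakening agonist potency roughly 20-fold, probably by hindering Gs coupling. Attach it to the short N-terminus instead, where signalling stays normal. Then record full cAMP concentration-response curves in tagged and untagged lines with similar expression, requiring comparable maxima and an EC50 ratio near one. The length of a terminus does not predict its tolerance. Evidence is limited to this receptor and cell type, so test both ends of other receptors.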